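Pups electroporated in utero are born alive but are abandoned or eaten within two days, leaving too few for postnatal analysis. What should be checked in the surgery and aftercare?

The likeliest problem is a stressed or sore dam. Check in this order:

1. Mothering. Use experienced mothers, ideally CD1, as first litters and C57BL/6 fare worse. Provide nesting material and avoid cage changes from two days before birth until five days after.

2. Recovery. Give buprenorphine and meloxicam as agreed with your vet, warmth and wet food. Check her weight and wound daily.

3. Surgery. Stay under 30 minutes, keep the horns warm and moist, avoid twisting them, and skip embryos nearest the cervix.

4. Pup injury. Inject at most 1 µl and try 35 V around E14 to E15. Run reporter alone to exclude construct toxicity.

Look for milk spots on the first day. If vigorous pups are unfed, foster immediately to a CD1 dam mated a day or two earlier. If fostered pups also die, suspect injury.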